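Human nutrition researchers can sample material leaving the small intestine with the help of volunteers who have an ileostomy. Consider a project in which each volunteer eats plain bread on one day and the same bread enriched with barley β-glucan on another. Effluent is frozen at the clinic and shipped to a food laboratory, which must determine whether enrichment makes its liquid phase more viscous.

Storage history governs how this material should be assayed. After freezing, β-glucan may contribute almost nothing to viscosity, apparently because it forms aggregates that persist on thawing. Similar readings for the two breads would therefore be inconclusive.

The remedy is a paired measurement. Thawed, mixed effluent is centrifuged for 10 minutes at 12,000 × g. Half the supernatant is held in a closed tube at 80°C for 10 minutes, mixed and cooled, while the other half receives no heat. Both are measured at a common temperature and shear rate, and both results are reported.

Plain-bread samples undergo the same treatment because heat also thickens control digesta. For each volunteer, the enrichment effect is the heated enriched-bread value minus the heated plain-bread value.

This difference describes the thickening recoverable from stored fluid, which may differ from that in the intestine. Support for the procedure is narrow, and its performance in human effluent should be verified by measuring several specimens fresh, then after freezing with and without heating. Each stored-to-fresh ratio estimates recovery.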